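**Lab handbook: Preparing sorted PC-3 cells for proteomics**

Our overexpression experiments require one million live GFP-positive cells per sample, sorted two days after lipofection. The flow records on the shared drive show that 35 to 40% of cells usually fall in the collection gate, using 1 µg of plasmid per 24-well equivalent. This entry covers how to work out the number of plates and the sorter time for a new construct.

1. **Settle the DNA dose before scaling up.** Multiplying from the old records may lock in a poor yield. PC-3 can give nearly twice the positive fraction with a tenth of the plasmid, probably because less DNA provokes less antiviral defense.
2. **Pilot 1, 0.5, 0.25, 0.1 and 0.05 µg.** Use triplicate wells of 50,000 cells in 24-well plates for each time point. The benefit is not established for every construct.
3. **Give all wells 2.75 µL of Lipofectamine LTX and no carrier.** The low dose works with undiminished lipid, while empty vector would restore the foreign DNA load.
4. **Record live count, positive fraction and brightness at 24 and 48 hours.** These can peak at different doses.
5. **Calculate yield per well as live cells × positive fraction.** This is what the sorter can collect. Take the lowest dose on the yield plateau at your harvest time.
6. **Size the preparation.** Wells needed = target cells ÷ (yield per well × sorter recovery). For larger vessels, scale cells, DNA and lipid together by area. Sort time is roughly total cells ÷ event rate.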